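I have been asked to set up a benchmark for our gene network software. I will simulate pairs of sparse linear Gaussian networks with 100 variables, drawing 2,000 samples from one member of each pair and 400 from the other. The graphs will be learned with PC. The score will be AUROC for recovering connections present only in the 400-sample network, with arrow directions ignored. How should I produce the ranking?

I should cut the larger dataset down to 400 samples for each fit, in the usual way.

Is there any reason not to? Size matching can disappoint when the target is edges unique to the larger dataset. There, bootstrapping both datasets at full size gives an equal or better AUROC, probably because cutting the data loses more signal than it removes bias. But my targets are all in the smaller dataset, where matching ties or wins. With Gaussian data and unoriented edges I expect roughly a tie, so I have nothing to gain by changing the routine.

These are my steps for each pair.

1. I will draw 400 rows with replacement from the smaller dataset, run PC, and repeat, say, 100 times.
2. I will draw 400 rows without replacement from the larger dataset and run PC with the same settings, also 100 times, taking a fresh draw each time.
3. For every pair of variables, I will record the fraction of each dataset's graphs in which the two are adjacent, whichever way the arrow points.
4. I will score each pair as its fraction in the smaller dataset minus its fraction in the larger, and rank from the highest down.
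5. I will label a pair positive if it is adjacent in the smaller dataset's generating network and not in the other, then compute AUROC against those labels.

Could I save time by fitting just one graph to each dataset? That would give only a yes or no for each connection. It almost always does worse than the better resampling scheme on AUROC, a metric that favors graded scores, so the repeats are worth their cost.

The job asks for one direction and one metric, and ordinary size matching suits both. I will go ahead with 400 rows on each side.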